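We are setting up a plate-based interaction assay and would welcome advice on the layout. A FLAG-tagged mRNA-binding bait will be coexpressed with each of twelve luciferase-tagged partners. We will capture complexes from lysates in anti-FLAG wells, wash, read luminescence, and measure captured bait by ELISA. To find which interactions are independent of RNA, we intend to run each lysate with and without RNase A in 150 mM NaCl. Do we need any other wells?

Yes, each partner needs six conditions. Your luminometer measures what remains with a captured bait, just as a co-immunoprecipitation blot does, so the same ambiguity applies. With overexpressed CERKL, neither RNase at 150 mM NaCl nor high salt by itself dislodges PABP, HSP70 or RPS3, whereas RNase in high salt reduces all three. If any of your partners behave similarly, the present layout will misclassify them.

Before capture, bring portions of each lysate to 150, 450 and 600 mM NaCl. At every concentration, incubate one portion with 100 µg/mL RNase A and another with buffer for the same time at the same temperature. Then load the wells, wash, and divide background-corrected luminescence by the bait ELISA signal. Read all wells in the same assay buffer.

Compare each digest with its own salt-matched control. A decrease confined to high-salt digests indicates RNA dependence at high salt. The useful range could be different for your bait, so add an intermediate concentration wherever salt alone removes the signal. Lay out all 72 conditions before assigning any partner to the RNA-independent group.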